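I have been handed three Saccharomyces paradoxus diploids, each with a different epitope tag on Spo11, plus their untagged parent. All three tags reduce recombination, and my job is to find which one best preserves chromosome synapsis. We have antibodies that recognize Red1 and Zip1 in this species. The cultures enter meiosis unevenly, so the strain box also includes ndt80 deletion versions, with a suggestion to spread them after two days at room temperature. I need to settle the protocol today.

The synaptonemal complex (SC) in a spread reflects both Spo11 activity and time spent in prophase. In S. cerevisiae, a long ndt80 arrest can take some weak alleles from rare fragments to SC in most nuclei while barely helping others, probably because breaks keep accumulating. My tags behave as weak alleles, so two days of arrest could make a poor one look best. Treating them identically would not fix that, and the untagged parent would give no warning.

The decision that matters most is therefore to use the NDT80 strains and match stages by staining.

1. I will confirm that the diploids are isogenic, homozygous for their tags, and free of other prophase blocks.
2. I will use one controlled temperature, since weakened Spo11 is often cold sensitive.
3. I will run a pilot time course for each strain and harvest when Red1-positive nuclei and SC peak.
4. I will stain for both proteins and select at least 100 nuclei per sample by Red1, which builds through prophase and is gone by the first division. If they are rare, I will search more spreads.
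5. I will call zero or one Zip1 line no SC, because a polycomplex can look linear. Two or more lines will count as partial SC, and lines throughout the nucleus as full SC.
6. I will calculate (partial + full) / Red1-positive nuclei and full / (partial + full).
7. I will check that the order holds at adjacent times and roughly follows crossing over in unarrested cells at the same temperature. I will measure crossovers physically or in spo13 dyads, since choosing fully viable tetrads can roughly double the estimate in severe mutants.

The evidence for rescue comes from long, cold arrest in one slow S. cerevisiae background, and the extra breaks are inferred. I can test whether it applies here by running the arrested versions alongside as a separate experiment.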